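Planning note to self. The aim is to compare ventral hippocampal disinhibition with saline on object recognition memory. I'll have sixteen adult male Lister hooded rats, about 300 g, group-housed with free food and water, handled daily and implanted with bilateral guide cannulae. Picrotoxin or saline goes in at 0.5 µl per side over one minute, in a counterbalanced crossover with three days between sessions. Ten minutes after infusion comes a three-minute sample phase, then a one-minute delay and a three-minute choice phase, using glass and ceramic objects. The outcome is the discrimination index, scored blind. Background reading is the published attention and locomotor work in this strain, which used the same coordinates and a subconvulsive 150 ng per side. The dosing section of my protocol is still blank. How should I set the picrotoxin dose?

The obvious choice is 150 ng per side, since the strain and coordinates match and the dose is described as subconvulsive. The timing raises no objection, because sample and choice both finish about 17 minutes after infusion, when picrotoxin should be active. Three days between counterbalanced sessions should deal with drug carryover. Increased locomotion could alter object exploration, but the exploration times behind the discrimination index will reveal that.

The less secure step is treating subconvulsive as a property of the dose, when it also depends on the animal. Attention tasks usually rely on food reward and restricted feeding, whereas these rats will eat freely. Food restriction can raise seizure threshold, and the ventral hippocampus is particularly prone to seizures. The feeding regime behind the earlier dose is only inferred, and the locomotor animals may have been fed freely, so this is a risk and not a prediction. Still, nothing stated establishes the margin in this cohort. Subtle focal seizures could pass unnoticed and lower discrimination, producing a convincing memory deficit with the wrong explanation.

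Simply halving the dose would trade that problem for an uninterpretable null result. Observing a few animals under the actual housing conditions costs much less than compromising all sixteen.

The protocol should therefore set the dose by a short pilot, with 150 ng as the ceiling. About three additional cannulated, freely fed rats would receive saline and then ascending doses, for example 75, 100 and 150 ng in 0.5 µl per side, several days apart. Each should be watched for an hour for facial twitching, wet dog shakes, behavioral arrest or clonus, with escalation stopped at the first sign. The crossover should use the highest dose that produces no such signs in any animal. Confidence in this approach is high, and 150 ng may well pass.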